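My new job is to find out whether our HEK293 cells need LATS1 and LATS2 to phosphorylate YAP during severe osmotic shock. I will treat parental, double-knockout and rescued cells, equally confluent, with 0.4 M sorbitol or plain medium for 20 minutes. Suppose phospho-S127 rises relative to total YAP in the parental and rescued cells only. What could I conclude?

I would be drawing a conclusion from one intense stimulus. That becomes risky when the claim extends to weaker ones, where another pathway may prevail. With YAP, 0.1 M sorbitol, about what healing mouse colon experiences, can bring phosphorylation down through OXSR1 and turn target genes up. Labs disagree about that response, so a project on mild stress would need to check it directly.

My question, though, concerns severe shock itself. From 0.2 M upward, LATS activation and increased phosphorylation are the expected behavior, and 0.4 M sits comfortably in that range. The rescue would tie the lost response to the missing kinases.

I could conclude that these cells require LATS for the rise in S127 phosphorylation under severe osmotic shock. I'll keep 0.4 M and run the three lines together.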